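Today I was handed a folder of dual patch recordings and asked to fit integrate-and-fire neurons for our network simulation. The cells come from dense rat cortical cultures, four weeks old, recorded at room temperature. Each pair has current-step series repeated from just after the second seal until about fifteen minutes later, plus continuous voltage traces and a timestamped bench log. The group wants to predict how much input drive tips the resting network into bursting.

The predicted tipping point depends on threshold and gain, so I first need to decide which sweeps represent resting cells. I would normally favor the earliest, but those follow a mechanical stimulus. Sealing sends a calcium wave into some neighboring neurons, temporarily lowering threshold by a couple of millivolts and raising evoked firing by around a quarter. A model built on those sweeps would probably burst too easily. Screening on input resistance won't help me, because that doesn't change.

I'll time every sweep from the latest seal or approach, counting failed attempts. I'll fit only sweeps taken at least ten minutes afterward, using the same window for every pair. Any spontaneous rates I use as targets get the same cutoff, even cell-attached ones. Pairs with nothing beyond five minutes need replacing.

Recovery time is only roughly known, so I'll compare fits near 2, 5 and 10 minutes within each cell. I'll look separately at cells that slowly depolarized during their partner's approach, since unaffected cells would dilute the shift. If the parameters are still moving at ten minutes, I'll examine later sweeps before simulating anything.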